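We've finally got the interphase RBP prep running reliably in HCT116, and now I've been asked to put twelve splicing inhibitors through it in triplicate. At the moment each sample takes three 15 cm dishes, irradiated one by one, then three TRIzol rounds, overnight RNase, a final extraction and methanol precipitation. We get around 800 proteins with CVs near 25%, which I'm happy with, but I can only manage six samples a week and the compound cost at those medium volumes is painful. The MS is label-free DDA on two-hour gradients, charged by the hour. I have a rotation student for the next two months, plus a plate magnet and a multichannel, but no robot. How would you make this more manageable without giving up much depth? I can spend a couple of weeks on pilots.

I'd shrink to one 10 cm dish per sample and switch to DIA, which should recover much of the lost depth while cutting compound use about eightfold.

- In week one, compare your current prep with a 10 cm dish and a single six-well plate well, in triplicate, using 45 to 60 minute DIA runs. Also try the small formats with 0.1% formaldehyde (10 minutes, then 125 mM glycine for 5), which can recover much more protein than UV. Check that recovery in HCT116 is RNase-dependent and excludes histone H3 and actin.
- In week two, test two TRIzol rounds, two-hour RNase, and plate SP3 replacing the final precipitation. Keep changes that preserve roughly 700 proteins, your CVs and crosslink-dependent enrichment.
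- For the screen, fix or irradiate several dishes together and freeze the TRIzol lysates. Process each replicate as one randomized batch of twelve compounds, two DMSO controls and an uncrosslinked control.

Have the student handle culture and SP3 while you take every interphase. Save inputs, since splicing inhibitors can change protein abundance. Formaldehyde can capture indirect spliceosome partners, so confirm key hits with UV.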